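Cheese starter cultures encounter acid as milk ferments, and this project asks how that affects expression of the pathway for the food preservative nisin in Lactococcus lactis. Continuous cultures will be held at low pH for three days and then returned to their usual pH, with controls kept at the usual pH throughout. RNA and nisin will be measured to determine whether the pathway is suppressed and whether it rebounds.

Every gene in the nisin cluster will be a separate outcome. The precedent is the microcystin cluster of one Microcystis strain, where nitrogen deprivation produces higher, lower and apparently unaltered RNA-seq readings as product per cell diminishes. That does not establish the same behaviour in acid-stressed Lactococcus, but we have no validation allowing nisA to stand for its modification and export genes.

Three acidified and three control vessels will be sampled at one fixed hour daily until recovery is complete. Each sampling will supply RNA, nisin per cell and growth rate as the stress indicator. Sequencing will preserve strand information so that antisense transcripts can be excluded from mRNA counts. This coverage is a precaution whose benefit over a sparser design is unproven.

For each gene and day, we will estimate fold change against concurrent controls, with a 95% confidence interval, and display it beside nisin. A null for nisA will apply to nisA alone. We will describe expression as suppressed across the pathway only if the genes decline together with the product. Otherwise, we will report their responses individually.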